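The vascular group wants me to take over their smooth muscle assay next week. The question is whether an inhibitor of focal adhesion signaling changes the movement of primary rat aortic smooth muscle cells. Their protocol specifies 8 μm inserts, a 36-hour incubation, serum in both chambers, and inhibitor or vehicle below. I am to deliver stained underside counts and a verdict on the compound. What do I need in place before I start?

What catches my attention is the long incubation with serum on both sides, together with a drug aimed at the cells' attachments. Human carcinoma cells in that kind of assay cross the membrane and fall into the lower well. Weakening their cytoskeletal anchoring sends more to the floor, and the underside count can stay flat throughout. If that happened here, I could call an active compound inactive.

Whether non-cancer cells such as these behave the same way is unsettled, so I will assume neither way. Looking takes only minutes, provided that nobody discards the plate.

1. I will seed vehicle and inhibitor inserts equally and run the usual 36 hours, because I need to know what happens under the group's actual conditions.

2. I will lift out the inserts, swab the tops, and fix, stain and count the undersides as usual.

3. Before removing any lower medium, I will put the plate under the microscope, focus on the floor for settled cells, and then focus upward for floating ones. I need to see both groups, since empty vehicle wells say nothing about the drug.

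4. Unless both groups are nearly empty, I will remove the medium, fix the floors with 70% ethanol, wash twice with PBS, and count eight random fields per well at 100×. Floaters are lost in this procedure, so I will note them beforehand.

5. I will run three independent experiments and keep the results for each surface separate. A fuller floor would not by itself prove weaker anchoring, as extra crossing, survival or growth could also produce it.

I will write "keep and inspect the lower plate" on the protocol today and set out the ethanol and PBS. The group gets an underside-only verdict only if both sets of wells are nearly empty, and otherwise it gets floor and underside counts for inhibitor and vehicle.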